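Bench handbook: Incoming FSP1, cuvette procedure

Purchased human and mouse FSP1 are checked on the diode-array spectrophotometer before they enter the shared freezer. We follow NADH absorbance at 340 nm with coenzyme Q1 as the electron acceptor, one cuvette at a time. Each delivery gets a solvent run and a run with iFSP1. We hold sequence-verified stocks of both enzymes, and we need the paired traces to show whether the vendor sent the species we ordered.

1. Titrate both verified stocks in the cuvette assay before choosing a dose. Specificity for human FSP1 in cells does not guarantee resistance in purified mouse protein. With resazurin, half inhibition takes about 0.33 μM for human and 13 μM for mouse, so 30 μM suppresses both. Coenzyme Q1 may give different values.
2. Cover 0.01–100 μM at fixed substrate and solvent concentrations, because substrate levels can move the IC50. Omit cloudy mixtures, which distort absorbance.
3. Subtract the enzyme-free slope and divide by the solvent rate to isolate the inhibitor's effect. Fit remaining activity = 1/[1 + ([I]/IC50)^h] to obtain each IC50 and slope h.
4. Test deliveries at the geometric mean of the two IC50 values, where the species separate well. The resazurin values would give about 2 μM, but use your cuvette values.
5. Derive acceptance ranges from both stocks on several days, so that they include normal variation. Never require zero mouse inhibition by default.
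6. Use intact mass if the ranges overlap or a delivery fits neither, because the traces cannot then establish species.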